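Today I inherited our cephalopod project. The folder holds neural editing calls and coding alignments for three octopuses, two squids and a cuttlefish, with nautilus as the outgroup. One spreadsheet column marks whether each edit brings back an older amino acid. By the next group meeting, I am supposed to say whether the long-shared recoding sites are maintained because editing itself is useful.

I could filter on that column, but past tolerance of G fits useful editing as well as compensation. Everything stays. I need the fewest substitutions compatible with each site simply preferring A or G.

I'll start with the path from the coleoid ancestor to cuttlefish. A cuttlefish G would hide former editing, so I'll filter alignments without cuttlefish and average editing from two other coleoids that both edit the site.

Above 10% editing, I'll count N recoding and S synonymous sites; below 5%, Nw and Sw. Assuming weak sites prefer A and stronger unwanted editing is purged no less efficiently, NA = S × Nw/Sw caps those preferring A. At least NG = N − NA then prefer G.

Ancestral adenosines retained in two other species give background nonsynonymous and synonymous A-to-G rates, RN and RS. My floor is NA × RN + NG × RS. I'll simulate its uncertainty, taking P as the fraction of totals at or below my observation.

A shortfall won't identify individual sites. Labs disagree even on whether recoding sites become G less often than synonymous ones, so I'll rerun with different species, then different ancestral editing rules.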